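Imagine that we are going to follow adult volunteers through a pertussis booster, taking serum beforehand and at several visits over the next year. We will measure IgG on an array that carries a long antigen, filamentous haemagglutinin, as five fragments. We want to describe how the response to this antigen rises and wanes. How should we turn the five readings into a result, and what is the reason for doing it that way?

The usual choice is the highest reading, which fails if one fragment stays on top, unchanged, while others move. Taking the mean may not rescue you, since a log change in just one of five fragments shrinks to a fifth.

How secure is that reasoning? The arithmetic is certain. The pattern itself occurs with pneumococcal ZmpB in heavily colonised infants, but it hasn't been established for pertussis or for boosters. And nobody knows why that ZmpB region stays flat. It might saturate the assay, or antibody might really remain high as the infant's own IgG replaces the mother's. Unrelated human monoclonal IgGs don't detectably bind it, which favours specific recognition without ruling out weak nonspecific capture. Whatever the cause, the maximum hides the other fragments.

So check your volunteers by plotting all five normalised log signals against time. If they move in parallel, use either score. If just one responds, report it. If the brightest holds still while others rise and wane, present that region and the others separately.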